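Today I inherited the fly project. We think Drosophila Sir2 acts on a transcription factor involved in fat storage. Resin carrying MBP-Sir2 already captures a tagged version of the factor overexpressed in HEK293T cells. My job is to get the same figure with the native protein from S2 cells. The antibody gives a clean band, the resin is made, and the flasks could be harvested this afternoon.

The only prey that has bound so far was overexpressed. That much protein may have outrun the host's deacylases and left an acylated pool for the resin to catch. At native levels, the factor could be mostly deacylated and bind badly, however clean its band. Nothing I add at lysis to inhibit sirtuins would restore the lost groups.

So the harvest waits until tomorrow. Half the flasks get 10 mM nicotinamide for 24 hours, and half get vehicle. That exposure comes from a single mammalian example, so I must tune it against S2 viability and the factor's abundance and acylation.

I'll incubate about 500 µg of each lysate with 30 µg bait or MBP alone, overnight at 4°C with no added NAD⁺. After five washes, I'll compare bound-to-input ratios. I'll also immunoprecipitate the factor from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A, probing for propionylation and other acyl marks as well as acetylation. Even if capture improves, calling it a Sir2 substrate will take a direct deacylation assay.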